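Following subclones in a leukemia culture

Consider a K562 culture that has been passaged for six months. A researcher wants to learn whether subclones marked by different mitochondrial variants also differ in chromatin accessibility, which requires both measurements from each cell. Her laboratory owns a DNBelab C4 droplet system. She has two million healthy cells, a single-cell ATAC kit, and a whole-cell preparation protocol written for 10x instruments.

She should replace that protocol's formaldehyde with 1 mL of precooled absolute methanol, holding the cells on ice for 10 minutes before washing and permeabilizing them. On C4, formaldehyde leaves mitochondrial DNA a small minority of fragments. Methanol raises that share severalfold and sharpens enrichment at transcription start sites. One unproven explanation is that formaldehyde crosslinks impede the polymerase after encapsulation, whereas methanol fixes without crosslinking. Because few cell types have been examined, she should confirm the gain on a divided sample before paying for deep sequencing.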